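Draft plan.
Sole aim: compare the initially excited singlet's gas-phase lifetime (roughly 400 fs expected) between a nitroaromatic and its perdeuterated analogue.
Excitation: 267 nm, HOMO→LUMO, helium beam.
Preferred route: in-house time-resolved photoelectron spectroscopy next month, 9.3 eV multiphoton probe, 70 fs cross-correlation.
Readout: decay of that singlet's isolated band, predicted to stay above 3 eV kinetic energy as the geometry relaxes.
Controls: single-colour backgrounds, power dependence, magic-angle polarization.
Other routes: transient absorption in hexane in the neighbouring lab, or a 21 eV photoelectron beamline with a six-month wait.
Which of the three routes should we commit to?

A molecule cools in the helium expansion, reaches the interaction region essentially free of collisions, and absorbs 4.64 eV at 267 nm. Over the next few hundred femtoseconds its nitro group distorts and population leaves the initial singlet. The question for me is whether the probe can see it throughout that interval.

As the geometry relaxes, the energy needed for ionization can rise. With a marginal probe, the molecule would disappear from the signal while still in the same state, and the apparent lifetime would measure its escape from the detection window. Here, though, the band is predicted to stay above 3 eV kinetic energy. Even an error of an electronvolt would leave ample margin.

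The molecule then passes into lower singlets, triplets or the hot ground state, and may eventually fragment. Some of those species could lie beyond the reach of 9.3 eV, which would matter for mapping the whole pathway. Your sole aim is the departure time from the first state, however, and its band is isolated, so losing sight of the products costs nothing.

When the probe arrives, multiphoton ionization could bring intermediate resonances or intensity effects. Resonances remain a modest risk to band intensity, but the isotopologues share the same electronic structure, and the power dependence addresses saturation and unwanted extra photons. Single-colour backgrounds remove electrons produced by either pulse alone, while magic-angle polarization suppresses rotational contributions. A 70 fs cross-correlation is almost six times shorter than the expected decay, leaving plenty of trace beyond pulse overlap. A very small isotope effect would demand good statistics on any of the instruments.

In hexane, the same molecule would have its singlet and triplet energies shifted by solvent, potentially changing the very crossing that sets its lifetime, so the result would not answer a gas-phase question. At the beamline, 21 eV would reveal the later states, but you would wait six months for information outside your aim.

Commit to the in-house photoelectron measurement next month, with the controls already listed.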